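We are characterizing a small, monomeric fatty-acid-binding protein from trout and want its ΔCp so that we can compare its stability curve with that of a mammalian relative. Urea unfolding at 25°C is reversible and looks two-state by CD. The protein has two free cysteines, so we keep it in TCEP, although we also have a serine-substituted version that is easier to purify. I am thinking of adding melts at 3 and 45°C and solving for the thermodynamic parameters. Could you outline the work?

Add more temperatures, and make the cold melts pass a test before they enter the fit. A three-parameter curve will go through three temperatures whether or not the model holds, and two-state unfolding at 25°C does not establish it at 3°C.

The precedent is wild-type E. coli RNase H, whose apparent ΔG stops falling below 15°C. With a design like yours, that can take about a quarter off ΔCp. It is well established in only that protein and remains unexplained, so yours might deviate in another range, in the other direction or not at all.

1. Work with the natural trout sequence. The RNase H anomaly persists in TCEP yet disappears in the cysteine-free variant, so a convenient substitute can mislead. Having cysteines does not itself predict trouble.

2. Collect duplicates at about 3, 9, 15, 21, 28, 36 and 45°C, as far as solubility and folded baselines allow.

3. Give cold samples at least a night to equilibrate. Should warm samples aggregate, incubate them more briefly and verify that two incubation times give midpoints within about 0.1 M.

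4. Withhold the two coldest temperatures and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are in kelvin, Ts is where stability is greatest, and ΔHs is the unfolding enthalpy at Ts.

5. Compare the withheld values with the prediction, allowing for uncertainty in both. Keep them if they agree, because they constrain curvature strongly. If they deviate systematically, exclude and report that range. With a plateau, ΔCp will increase and then steady as successive cold points are removed.

6. Add the melting temperature as ΔG = 0 only if thermal unfolding reverses, with around 80% or more of the signal recovered.

7. Bootstrap the replicates at each temperature, examine residuals, and tabulate ΔCp against cutoff.

Apply the same checks to the mammalian protein before interpreting any difference.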